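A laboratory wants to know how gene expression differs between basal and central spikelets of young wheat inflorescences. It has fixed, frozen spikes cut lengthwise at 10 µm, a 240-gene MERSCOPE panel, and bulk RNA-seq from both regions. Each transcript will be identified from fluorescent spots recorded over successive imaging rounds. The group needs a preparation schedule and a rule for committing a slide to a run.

Begin with what the camera records. Brightness at a spot is probe signal plus background, and decoding requires telling the two apart over many rounds. A readiness test should therefore assess fluorescent background.

Next consider what clearing removes. The gel retains the RNA while protease and detergent remove proteins and lipids. Animal sections turn transparent as this happens. Wheat also has polysaccharide walls, which neither reagent targets, and this probably explains why usable sections stay visible. It follows that waiting for transparency could exclude every good slide. Digestion needs a timed endpoint, and loading needs a fluorescence criterion.

1. Mount spare sections, since adhesion, RNA integrity and capture vary.
2. A fall in background requires a baseline, so image at 10× in the DAPI channel before hybridization and record the illumination.
3. Photobleach in 70% ethanol for 3–8 hours. Reimage at those settings, favoring longer bleaching when brightness persists.
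4. Hybridize, embed, and incubate for one day at 47 °C in clearing buffer with proteinase K.
5. Move to clearing buffer without enzyme at 37 °C for one to four days, as scheduling requires. Remaining visible tissue does not justify redigestion.
6. Inspect again on the run day, before DAPI adds its own light. If background is high, bleach for 3 further hours.
7. Apply DAPI and PolyT, and verify the staining. Load the digested slide if autofluorescence has dropped and nuclei are distinct.

This reasoning supplies neither optimal timings nor a brightness threshold, and practical evidence is limited. Calibrate your saved images against decoded results. Rough, panel-dependent guides are 80–150 transcripts per cell after filtering, blanks near 0.3% of detections, and a Spearman correlation of 0.6–0.7 with matching bulk RNA-seq. Known markers should also appear in their expected tissues.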